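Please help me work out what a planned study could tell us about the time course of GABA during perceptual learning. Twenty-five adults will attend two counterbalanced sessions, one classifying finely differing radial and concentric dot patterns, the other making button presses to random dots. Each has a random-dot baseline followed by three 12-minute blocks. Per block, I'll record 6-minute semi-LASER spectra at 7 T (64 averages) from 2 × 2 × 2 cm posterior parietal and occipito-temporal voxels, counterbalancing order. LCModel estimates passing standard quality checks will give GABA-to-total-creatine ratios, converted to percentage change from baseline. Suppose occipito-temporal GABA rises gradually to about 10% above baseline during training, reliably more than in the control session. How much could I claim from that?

Because this is a ratio, I would first ask whether creatine could have fallen instead. Producing your result that way would take a drop of about 9% in total creatine within 36 minutes, mainly during training. Neural activity can shift phosphocreatine to creatine, but you measure their sum, which that reaction conserves, and the pool turns over at only a few percent a day at most. Activation can also narrow spectral lines slightly, but the resulting fitting bias is roughly a percent or two. General drift and time in the scanner are shared with your control session. The denominator is therefore not a credible explanation for a change this large.

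Your time resolution is one measurement per region per block, and the signal reflects the whole tissue pool of GABA in the voxel. On those terms, you could claim that occipito-temporal GABA, referenced to creatine, builds up over about half an hour of pattern discrimination training to roughly 10% above baseline, and rises more than it does with button presses to random dots.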